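A number learned from one class of samples builds that class's properties into every prediction. With human serum, the transporter ABCA1 handles a substantial share of the cholesterol that stimulated macrophages release. Expect that share with mouse serum and you overestimate severalfold, possibly because it holds less of the particle that accepts the cholesterol.

Likewise, some antifungal peptides need far higher doses in growth medium than in dilute buffer. Apply their multiplier to a relative that keeps its potency, probably in part through salt tolerance, and a supposedly mild dose can stop growth altogether.

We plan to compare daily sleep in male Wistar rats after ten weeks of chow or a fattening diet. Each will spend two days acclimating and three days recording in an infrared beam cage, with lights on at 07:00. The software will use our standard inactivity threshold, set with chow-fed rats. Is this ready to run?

Not yet, because the threshold comes from only one of the two groups and may pull the other toward it. Chow-fed rats correspond to the human serum or the salt-sensitive peptide, and fattened rats to the unfamiliar sample. We could wrongly conclude that diet leaves sleep alone.

In diet-induced obese mice, beam scoring can hide the extra sleep seen by EEG. In rats this is only a suspicion. However, while a peptide dose can simply be titrated again, retuning may not help here: cutoffs of 20, 30, 40 and 50 seconds all fail in mice, and diet can alter sleep without altering activity to match.

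1. Measure sleep by EEG/EMG, checking that recording preserves weight gain.
2. Report beam breaks as locomotor activity.
3. Before adopting beam scoring, record both together and subtract EEG sleep from beam-scored sleep for each rat and light phase.
4. Accept it only if the groups' mean errors differ by much less than the expected effect.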